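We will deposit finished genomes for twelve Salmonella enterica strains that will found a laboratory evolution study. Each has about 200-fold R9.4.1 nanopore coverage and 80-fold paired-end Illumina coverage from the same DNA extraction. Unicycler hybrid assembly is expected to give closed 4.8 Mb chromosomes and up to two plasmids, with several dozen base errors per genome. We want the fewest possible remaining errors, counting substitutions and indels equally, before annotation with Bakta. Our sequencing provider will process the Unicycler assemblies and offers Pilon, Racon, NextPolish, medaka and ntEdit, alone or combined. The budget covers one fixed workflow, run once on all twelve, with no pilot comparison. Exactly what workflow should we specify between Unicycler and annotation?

Several dozen errors in 4.8 Mb is already a very accurate assembly, so first ask where those errors are likely to sit. Unicycler builds its hybrid assembly from an Illumina graph and uses long reads to bridge repeats. Unique sequence should be nearly perfect. The remaining mistakes should concentrate in ribosomal operons, insertion sequences and bridges, where slightly different copies can be blended together.

The familiar practice of polishing with long reads first is meant for rough nanopore drafts. Your starting point is much better, and R9.4.1 reads can introduce errors at homopolymers and methylated sites. That makes it tempting to use Illumina polishing alone. However, short reads often cannot tell which repeat copy they came from, so they would probably leave many of the errors you started with.

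Long reads can anchor outside a repeat and correct each copy separately. The errors they introduce should fall mostly in unique sequence, simply because most of the genome is unique, and there 80-fold Illumina coverage can repair them. A temporary rise in errors is therefore acceptable, provided the short reads come last. Both datasets come from one extraction, so biological disagreement is unlikely, and depth is ample.

For the long-read step, medaka models nanopore errors more specifically than Racon, which would probably add needless damage. For the final step, NextPolish handles substitutions and small indels through successive alignment-based corrections. Pilon would probably come close but add little afterwards, while ntEdit lacks the positional information that read pairs provide.

Specify one round of medaka on each Unicycler assembly, followed by two rounds of NextPolish using only the Illumina reads, and then Bakta. Require the medaka model to match the flow cell and basecaller, and polish chromosomes and plasmids together so that reads map to their true source. I am very confident about that order, and moderately confident that this workflow will leave the fewest errors among your options.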